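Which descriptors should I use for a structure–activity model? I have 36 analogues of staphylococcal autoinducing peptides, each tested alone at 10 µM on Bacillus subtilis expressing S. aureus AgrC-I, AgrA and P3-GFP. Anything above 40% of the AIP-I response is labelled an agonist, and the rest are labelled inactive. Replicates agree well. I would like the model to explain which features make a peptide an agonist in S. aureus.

Fix the labels before choosing descriptors, because your agonist class may contain S. aureus inhibitors. AIP-III inhibits AgrC-I natively, yet in B. subtilis it can give about 70% of the AIP-I response, which easily clears your cutoff. Close analogues can behave similarly, so the errors could follow structure and look like a convincing trend.

1. Recalculate activation as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), where F is blank-corrected fluorescence per OD600. Keep negative values, which may indicate inverse agonism. Check the raw window too, since basal AgrA activity can shrink it to about twofold.
2. Test every analogue against a fixed activating dose of AIP-I, with AIP-II and AIP-III as controls.
3. Relabel peptides that raise signal alone but lower it in competition as partial agonists in this reporter and possible native inhibitors. Your inactive class may hide inhibitors as well.
4. Use dose–response curves for ranking.
5. Confirm the peptides driving each structural trend in an S. aureus reporter.

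Most compounds will probably keep their direction, but until you check, your model describes only the B. subtilis assay.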